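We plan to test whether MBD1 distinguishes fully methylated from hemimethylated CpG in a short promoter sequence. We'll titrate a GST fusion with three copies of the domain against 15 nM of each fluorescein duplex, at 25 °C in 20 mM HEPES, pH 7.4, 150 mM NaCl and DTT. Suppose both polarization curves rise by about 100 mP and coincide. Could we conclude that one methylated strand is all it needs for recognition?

Best answer: You would be inferring equal recognition from equal binding, using a protein that makes several attachments at once. With such proteins, the summed pull of generic contacts can swamp the contribution of one small chemical group. Your probes have the same phosphates and differ by one methyl. Matching curves might reflect only the phosphates, and you would be reporting recognition of hemimethylated DNA that you had never demonstrated. A large signal doesn't rule this out.

The three-domain fusion can lose virtually all methylation preference at 150 mM NaCl, probably through nonspecific electrostatic binding. Nevertheless, at 400 mM NaCl and 1.5 µM protein it can distinguish these two states. Whether competitor DNA could substitute for salt is untested.

This isn't seen uniformly across labs, so find out for your sequence. Add an unmethylated duplex, and titrate all three probes to several micromolar protein at 150, 300 and 400 mM NaCl. If the unmethylated probe binds equally well at 150 mM, that condition says nothing about methyl recognition. Compare the fully methylated and hemimethylated dissociation constants at a salt concentration where unmethylated binding has fallen away.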